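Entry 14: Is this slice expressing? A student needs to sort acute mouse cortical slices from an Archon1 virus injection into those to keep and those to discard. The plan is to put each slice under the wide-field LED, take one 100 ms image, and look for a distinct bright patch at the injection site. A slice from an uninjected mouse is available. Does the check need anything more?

A single image is sufficient. Extra recordings are called for when changes in Archon1 brightness over time are being read as voltage. In that work, slices under a lamp or LED can fade by 4–5% within 3 seconds, enough to outweigh the response, so a matching unstimulated sweep is recorded and subtracted.

Here the exposure lasts a tenth of a second, and the answer is yes or no. Even a loss of several percent would leave a distinct patch plainly visible. There is no time course to correct, so follow the usual procedure.

1. Place the slice in oxygenated recording solution, and use transmitted light to find the injected area and focus on it.

2. Select the Archon1 filter set and turn off the room lights. Choose an LED power and camera gain that do not saturate the image, and keep them fixed for the whole batch.

3. Take one 100 ms image of the uninjected slice in the same cortical area. This shows how the tissue looks with only its own background fluorescence.

4. Take one image of each candidate slice, including some cortex beyond the injection site, and close the shutter.

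5. Display all images on the same intensity scale. Automatic contrast can make an unlabeled slice look bright.

6. Look for a patch that is clearly brighter than both the surrounding cortex and the uninjected tissue, and that lies where the virus was delivered. Ignore bright specks of debris and the harp strings.

7. If nothing shows, confirm the focus, filter position and slice orientation, and try the neighboring slices, since the injection may lie in another section.

Return the slices with a clear patch to the holding chamber for the experiment, and discard the rest.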